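When can I trust a setting that has always worked? I've been reading about warming mice to fever temperature. The chamber setting for the common C57BL/6J strain overheats C58/J mice, perhaps because they're hyperactive, though that is untested. Each new strain needs calibrating from several degrees lower. I take from this that a setting partly describes the subjects it was tuned on.

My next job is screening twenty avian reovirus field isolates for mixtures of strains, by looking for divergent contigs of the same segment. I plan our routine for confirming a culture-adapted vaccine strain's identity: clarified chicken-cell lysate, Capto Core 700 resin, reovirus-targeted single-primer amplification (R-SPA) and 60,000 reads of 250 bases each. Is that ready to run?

Here too a number tuned on one population is about to govern another, and it will treat them as alike whether they are or not. The read allowance is my chamber setting, and the vaccine strain my C57BL/6J. If the isolates yield less viral sequence, a second strain could fail to assemble, and I'd call a mixture pure.

They usually do yield less. Resin and R-SPA typically leave field isolates just 1–5% viral, which the adapted strain conceals, possibly by reaching a higher titer. Unlike the mouse work, this calls for an extra step as well as a new setting. I'll deplete chicken 18S, 28S and mitochondrial RNAs with DNA probes and RNase H, followed by DNase I and beads, before reverse transcription. That usually gives more than 50% viral reads. As these isolates are uncharacterized, I'll assume 10% and give each at least 280,000 reads, with more where a minor strain matters.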